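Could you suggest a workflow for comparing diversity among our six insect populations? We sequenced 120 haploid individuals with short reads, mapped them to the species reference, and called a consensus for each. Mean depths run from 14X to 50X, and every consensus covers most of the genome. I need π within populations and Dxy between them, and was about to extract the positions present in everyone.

Choose genomes by depth and tolerate missing calls. Shallow genomes look too reference-like, even when nearly complete. Keeping only positions called in everyone can hide this while discarding most variation, because variable sites fail most often.

Plot depth against each genome's distance to the reference and to a fixed panel about equally related to all six populations. Keep genomes above where distance levels off. For each pair, divide differences by all sites called in both, including invariant ones, then average for π and Dxy. Use shallower genomes only in depth-matched comparisons.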